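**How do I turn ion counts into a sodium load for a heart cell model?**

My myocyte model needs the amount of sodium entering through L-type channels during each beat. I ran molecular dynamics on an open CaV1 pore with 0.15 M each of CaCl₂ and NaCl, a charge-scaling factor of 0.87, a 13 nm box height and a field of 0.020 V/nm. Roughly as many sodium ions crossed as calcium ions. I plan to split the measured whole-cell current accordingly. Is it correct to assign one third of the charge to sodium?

**Best answer**

Your arithmetic is right, but that ratio should not go into a cell model. Your effective voltage is V = fELz = 0.87 × 0.020 × 13, or about 226 mV. At such voltages, a simulated calcium channel can lose almost all its selectivity, even if it favors calcium by tens to one near 100 mV. Calcium normally sits in the filter and obstructs sodium, and a strong field plausibly weakens that obstruction. Your sodium load could be more than ten times too large.

1. Check the model. Scale both ions and charged side chains, remove overlapping NBFIX terms, and fit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Tune f to experimental conductance near 100 mV and validate on unfitted data.
2. Rerun at 100 mV or less. With your present settings, that means at most about 0.0088 V/nm. Budget tens of microseconds across replicates, because calcium will cross only about four times per microsecond. Do not pool these runs with the old ones.
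3. Verify the block at both voltages by comparing filter occupancy and sodium conductance with and without calcium. Use Nq/(tV), with N crossings in time t and the unscaled charge q. A straight single-salt current–voltage curve cannot replace this check.
4. Calculate R, the number of calcium crossings per sodium crossing, at the low voltage. Sodium's share of the charge is 1/(2R + 1). For illustration, R = 1 gives a third, whereas R = 30 gives under 2%.
5. Carry an exact binomial interval through that formula, since a few sodium events leave severalfold uncertainty.

Do not substitute exp(ΔΔG‡/RT) for R, because it ignores the field and alternative pathways.

Even the new share applies only to your simulated mixture and voltage. A myocyte sees far less calcium, so take the final parameter from measurements in physiological solutions where possible. The voltage threshold also rests on limited simulation evidence, and your two series will show whether it applies to your pore.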